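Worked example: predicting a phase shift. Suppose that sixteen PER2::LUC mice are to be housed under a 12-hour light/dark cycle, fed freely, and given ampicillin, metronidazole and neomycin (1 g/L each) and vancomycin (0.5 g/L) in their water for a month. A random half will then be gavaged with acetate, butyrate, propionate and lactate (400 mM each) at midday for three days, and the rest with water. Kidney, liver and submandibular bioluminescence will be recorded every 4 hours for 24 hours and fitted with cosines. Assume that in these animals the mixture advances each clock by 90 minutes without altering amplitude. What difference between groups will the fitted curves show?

Each cosine fit estimates a mean level, an amplitude and a peak time. Because the fit uses all the points across the cycle, it can locate a peak between samples, so four-hourly recording can reveal a shift shorter than four hours.

A month of antibiotics might itself move the clocks. To distort the comparison, however, it would have to move them differently in the two groups, and all sixteen mice receive the same course before being randomised. If antibiotics moved a peak by an hour, both groups would start from that new time, and the hour would cancel on subtraction. The 90-minute advance is also already specified for these antibiotic-treated animals.

What remains is the effect of the mixture, which is 1.5/24 of a cycle, or 22.5°. An organ peaking 16 hours after lights-on in controls would peak at 14.5 hours in treated mice.

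Apart from ordinary scatter between animals, the treated group's curves will have the same amplitude and peak 90 minutes earlier in kidney, liver and submandibular gland.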